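A good protein yield seems to prove that bacteria engineered to insert phosphoserine at a stop codon have done so. Yet in strains lacking the termination factor RF1, ordinary amino acids can fill that position, giving abundant protein with little phosphate.

Golgi export sets a similar trap. Cargo can depart on schedule without a sorting factor, because tubules pulled along microtubules carry it away unsorted. In both cases, a fallback maintains the total and the intended route's failure goes unseen.

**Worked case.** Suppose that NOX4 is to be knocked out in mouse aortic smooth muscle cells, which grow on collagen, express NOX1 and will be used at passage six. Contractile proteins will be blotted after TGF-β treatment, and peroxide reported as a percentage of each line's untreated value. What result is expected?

Contractile protein is another total that carries no record of its origin. NOX4 is the intended route and NOX1 a possible fallback, so induction could fall or could persist. Persistence would invite the unsafe conclusion that NOX4 contributes nothing.

In liver stellate cells, NOX4 deletion can abolish the stimulated H₂O₂ increase while NOX1 maintains an elevated baseline. NOX1 expression does not move, although their common subunit p22phox rises. Evidence across laboratories is mixed, and smooth muscle must be checked separately.

Replace percentages with H₂O₂ per mg protein per hour for both genotypes and treatments. Measure p22phox, NOXO1, NOXA1 and RAC1. If knockout output stays high, apply NOX1 siRNA, which should reduce both peroxide and induction if NOX1 is the fallback.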